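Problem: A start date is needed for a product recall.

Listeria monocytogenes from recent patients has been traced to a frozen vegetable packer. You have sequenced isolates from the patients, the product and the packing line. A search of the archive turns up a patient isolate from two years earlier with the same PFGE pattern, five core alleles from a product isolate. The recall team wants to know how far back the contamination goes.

Backdating the contamination on those five alleles could add two years to the recall because of an illness acquired elsewhere. One lineage can reach unconnected producers, so an outsider may be nearer to outbreak isolates than some of them are to each other. A seven-allele cutoff accepts it. UPGMA may too, since it assumes that all branches evolve at one rate. Establish the old isolate's clade before giving a date.

1. Sequence plenty of product and line isolates to distinguish shared variants from individual ones. Add unrelated PFGE matches and an outgroup of the same sequence type with a different pattern.

2. Combine assembly-based and assembly-free allele calls (summary calls in BioNumerics), ignoring missing loci pairwise. Assembly-based calls alone can serve, but assembly-free core calls alone can misplace a close outsider.

3. Build a neighbor-joining tree, which accommodates unequal rates, and root it on the outgroup. Do not decide from a minimum spanning tree.

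4. Find the clade containing the packer's isolates and linked patients. Count the archived isolate provisionally only if it falls inside, and report its distances with the tree.

5. Always confirm with whole-genome MLST, SNPs or both. For SNPs, map to a close, preferably closed genome, filter out variants occurring three or more within 1,000 bases, and build a bootstrapped maximum likelihood tree. Recheck counts without the outgroup.

6. Verify that known unrelated isolates fall outside. This matters because the evidence for neighbor joining is limited. List the variants separating each excluded isolate from all members, and examine reads where methods disagree, particularly at indels, intergenic changes and tandem repeats.

Use the earlier illness to extend the timeline only if its confirmed placement, weighed with exposure and traceback records, supports membership. Otherwise, work from the confirmed cases and positive lots.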